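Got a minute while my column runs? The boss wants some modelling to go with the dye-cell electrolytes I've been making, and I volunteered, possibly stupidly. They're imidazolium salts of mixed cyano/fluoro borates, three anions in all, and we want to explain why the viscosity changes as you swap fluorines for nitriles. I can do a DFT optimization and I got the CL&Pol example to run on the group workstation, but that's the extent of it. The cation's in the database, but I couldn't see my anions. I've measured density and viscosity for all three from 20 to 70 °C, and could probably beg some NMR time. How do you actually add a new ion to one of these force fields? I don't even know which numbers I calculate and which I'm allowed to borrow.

You build a fixed-charge ion first, then let the CL&Pol tools polarize it. Calculate geometry and charges, and borrow most of the rest. Check the literature for tetracyanoborate parameters before starting.

1. Optimize each anion with diffuse functions and check the frequencies. Use those bond lengths and angles.
2. Fit CHelpG charges, typically at MP2/cc-pVTZ, keeping equivalent atoms equal and the total at −1. Buried boron fits poorly, so restrain it if it varies erratically. Also calculate atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn. These suit polarizable tetracyanoborate, where CHelpG can cause clustering and slow diffusion. Your mixed anions may differ, so test both.
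3. Borrow Lennard-Jones parameters and force constants from tetrafluoroborate and a nitrile anion such as dicyanamide. Fit missing terms to DFT scans, and zero torsions through the linear nitriles.
4. Build about 300 ion pairs with fftool and Packmol, and check that they run.
5. Add published atomic polarizabilities, checking their sum against DFT, and run polarizer.
6. Run scaleLJ to avoid counting induction twice. Each new fragment needs its charge, dipole, polarizability and separation from its partner fragments. Start with cation-anion pairs only, since scaling everything can make the liquid too fluid.

Start at 70 °C, where sampling is fastest, and aim for densities within about 2%. Check the anion-anion radial distribution function for close contacts that grow with polarization. Then try Green-Kubo viscosities from five or more independent 10 to 20 ns runs. Use one recipe throughout, since tuning each anion separately could manufacture your trend.

Do beg the NMR time. Proton and fluorine diffusion test each ion separately, and simulated diffusion converges much sooner than viscosity.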